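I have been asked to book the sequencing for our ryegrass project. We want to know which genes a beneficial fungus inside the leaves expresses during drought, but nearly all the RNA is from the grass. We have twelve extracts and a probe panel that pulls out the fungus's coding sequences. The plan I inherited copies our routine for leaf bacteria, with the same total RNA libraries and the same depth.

A copied budget could leave me far short of fungal counts. Bacterial capture can give about 90% coding reads, but for a eukaryote from total RNA I should expect only 20-30% of target-mapped reads to count, with heavy multimapping rRNA. My scarce fungus belongs at the low end. I will select poly(A) RNA before capture, expect about 50%, and order reads equal to desired counts / (target-mapped fraction × coding fraction), plus extra for duplicates. Labs report mixed results, so I will first pilot my least colonized leaf, keeping multimappers to measure rRNA.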